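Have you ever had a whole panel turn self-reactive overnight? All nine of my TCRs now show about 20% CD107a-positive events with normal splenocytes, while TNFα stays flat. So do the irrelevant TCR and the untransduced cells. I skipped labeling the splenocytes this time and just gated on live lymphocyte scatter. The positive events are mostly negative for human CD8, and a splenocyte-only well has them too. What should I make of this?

This looks like splenocytes falling into your gate, and it gives you no reason to think the TCRs have turned self-reactive. The splenocyte-only well settles the source, because the signal appears without any of your effectors. Scatter can't separate the two lymphocyte populations, which the label was doing for you before.

You can probably rescue the run today. Gate on live singlets, then on clearly human CD8-positive cells, and then on your transduction marker if you have one. Use the splenocyte-only well to place the CD8 boundary, and compare each TCR with the irrelevant receptor and untransduced cells. If they're all at the same baseline and your positive control responded, record the panel as negative on these splenocytes and carry on. Reread TNFα with that gate too, since the extra splenocytes were diluting its denominator.

The splenocyte signal is most likely Fc receptor binding or antibody uptake by B cells and myeloid cells during the incubation, with dying cells possibly contributing. The few positive events that also carry human CD8 may be effectors stuck to splenocytes, so tighten the singlet gate and see whether they disappear.

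Next time, restore the label, for example CellTrace Violet at about 1 µM for 15 to 20 minutes at 37°C, quenched with serum and washed well. If the targets are mouse cells, anti-mouse CD45 in a dump channel is an easy alternative. Add anti-mouse CD16/32 about ten minutes before the CD107a antibody goes into the culture, since blocking at the final stain is too late. Washing with 2 mM EDTA at harvest helps break up conjugates. Be careful about relying on mouse TCRβ alone to find transduced cells, because it also stains splenic T cells.

Only a receptor that stays above both controls within the clean human CD8 gate needs a repeat, with labeled targets and class I blockade.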